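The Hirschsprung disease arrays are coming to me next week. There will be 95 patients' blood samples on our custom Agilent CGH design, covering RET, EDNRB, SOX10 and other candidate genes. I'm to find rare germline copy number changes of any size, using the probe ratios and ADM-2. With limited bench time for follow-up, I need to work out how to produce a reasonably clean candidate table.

The usual shortcut is to turn the threshold up from 6 to 8, but that throws away real short variants and still lets long, shallow artifacts through. I'd expect to lose roughly half my true calls. The fraction is soft, as it includes unvalidated database matches and might reflect troublesome loci, but confirmed variants do disappear.

I'll stay at 6, leave Fuzzy Zero off and save bench time by checking probe heights. A call needs at least two probes and an absolute mean log2 ratio above 0.3. It also needs a third or more of its probes above +0.5 if gained or below −0.8 if lost, and two when there are only three. That should clear out half the junk at the price of about a tenth of the real calls.

To catch misses, I'll book a second reader for all the profiles, rejects and uncalled regions included. We'll grade candidates likely, possible or unlikely. False calls around RET can fool both filter and eye, so everything I intend to report goes to qPCR first.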